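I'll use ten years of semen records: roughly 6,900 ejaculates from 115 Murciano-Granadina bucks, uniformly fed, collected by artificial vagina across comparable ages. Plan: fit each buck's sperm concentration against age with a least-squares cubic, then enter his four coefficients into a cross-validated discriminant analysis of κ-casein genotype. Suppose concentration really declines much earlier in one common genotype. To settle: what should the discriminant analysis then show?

A least-squares cubic condenses each buck's records into four numbers that together describe the level, slope and bending of his concentration curve. The coefficients are linear functions of the measurements, so a systematic difference between genotypes in curve shape carries through to their average coefficients. A cubic is flexible enough to represent a rise, a peak and a decline, and moving the decline much earlier changes the combination of age terms. With about 60 ejaculates per buck on average, much of the variation between individual collections will be smoothed out.

Polynomial coefficients are strongly correlated and can look erratic one at a time, which might seem to threaten the comparison. However, discriminant analysis uses their joint covariance, so it can recover a difference in shape that no single coefficient displays cleanly. The real danger would be fitting some bucks only when young and others only when old, because their coefficients would then reflect different stretches of life. Here the ages are comparable, and feeding and collection method are shared. Each buck also contributes just one row, so cross-validation tests animals that the classifier has not seen.

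The analysis should therefore separate the early-declining genotype from the others. Its bucks should be displaced along a discriminant axis, probably the first, that combines the age terms, and held-out bucks of that genotype should be identified more often than chance would allow. Some overlap is expected because bucks vary individually, and genotypes with similar trajectories will still be confused with one another. Judge performance by the recall for each genotype and by balanced accuracy against shuffled genotype labels, since the groups will differ in size. Plotting the mean fitted curve for each genotype should then display the source of the separation, with one curve turning downward at a clearly younger age.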